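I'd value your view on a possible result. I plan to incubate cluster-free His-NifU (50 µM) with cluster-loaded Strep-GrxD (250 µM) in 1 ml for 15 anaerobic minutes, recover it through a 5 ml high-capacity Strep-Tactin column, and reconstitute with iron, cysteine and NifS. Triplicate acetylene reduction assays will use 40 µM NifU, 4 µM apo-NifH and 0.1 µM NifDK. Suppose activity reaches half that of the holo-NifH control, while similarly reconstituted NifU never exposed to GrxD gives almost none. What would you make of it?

Let's imagine we concluded that GrxD makes NifU functional, and turned out to be wrong. The step our comparison sees least well is the separation, because only the treated sample could carry GrxD into the reconstitution and assay.

We load 250 nmol of GrxD, roughly 3 to 4 mg, onto 5 ml of high-capacity resin that should hold tens of milligrams. Overloading is therefore unlikely. Even 1% leakage would give only about 2 µM GrxD in the assay, or roughly 1 µM [Fe2S2], enough in principle for about 0.5 µM [Fe4S4]. It would also have to assemble and deliver those clusters efficiently, or act catalytically, while 40 µM NifU did nothing. That is a strained explanation, and an anti-Strep blot would put a limit on it. Stray iron or sulfide explains little, since both samples subsequently receive iron, cysteine and NifS, and the unexposed sample stays almost inactive.

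We could also misread the size of the effect. With 4 µM NifH against 0.1 µM NifDK, the holo control is near saturation, so half its activity may need well under half of the NifH to be matured. NifU is also in tenfold excess over NifH, so a modest functional fraction could suffice. That limits what we can say about yield, but leaves the contrast with almost no activity intact.

We should take this as good evidence that exposure to loaded GrxD makes cluster-free NifU competent to activate apo-NifH, which reconstitution alone does not achieve under these conditions. The likeliest explanation is that GrxD supplies the permanent core [Fe2S2] cluster, allowing NifU to assemble and deliver its transient [Fe4S4] clusters. Iron content and spectra before reconstitution, alongside an apo-GrxD treatment, would confirm that assignment. We should report the result as half of control activity, without converting it into 50% cluster occupancy.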